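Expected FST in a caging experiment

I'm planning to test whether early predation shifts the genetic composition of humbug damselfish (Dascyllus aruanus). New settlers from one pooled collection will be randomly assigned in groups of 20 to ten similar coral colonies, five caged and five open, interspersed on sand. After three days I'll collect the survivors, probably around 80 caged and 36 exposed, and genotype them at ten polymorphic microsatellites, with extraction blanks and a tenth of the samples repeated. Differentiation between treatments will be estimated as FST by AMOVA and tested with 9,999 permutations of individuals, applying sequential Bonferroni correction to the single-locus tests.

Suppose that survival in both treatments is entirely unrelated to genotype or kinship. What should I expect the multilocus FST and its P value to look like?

Random assignment followed by survival unrelated to genotype makes the two sets of survivors random samples of the same pool. Their true differentiation is zero, although their observed allele frequencies will differ a little by chance.

Could comparing 80 fish with 36 create differentiation? The smaller sample will miss more rare alleles and give noisier frequencies, but AMOVA allows for the sampling variance expected at each sample size. The permutations also keep the groups at 80 and 36, so any effect of the imbalance is already in the null distribution. It costs some precision without raising the false-positive rate.

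You should therefore expect a multilocus FST very close to zero, roughly within a few thousandths for typically variable microsatellites, and quite possibly slightly negative. The P value will most likely be nonsignificant. It need not be near 1, since it is about equally likely to fall anywhere between 0 and 1, dropping below 0.05 in about one experiment in twenty. Most likely no single locus will be significant after correction either.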